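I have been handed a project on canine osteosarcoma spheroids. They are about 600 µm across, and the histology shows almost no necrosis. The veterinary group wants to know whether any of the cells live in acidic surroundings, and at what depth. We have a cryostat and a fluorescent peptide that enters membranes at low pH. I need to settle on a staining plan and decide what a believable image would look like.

My instinct says that a membrane-binding peptide will stall near the surface and fade inward. But this is pH-low insertion peptide (pHLIP), and inserted molecules probably stay put and accumulate. Over a day, that retention should outweigh poor penetration. I should expect a moderate rim, a dip around 50-100 µm deep, and a much brighter core.

I will give intact spheroids 2 µM pHLIP variant 3 for 24 hours. Because the rim can glow through adsorption alone, parallel spheroids will get non-inserting K-pHLIP. Then I will wash, fix in 4% paraformaldehyde, and cut 5 µm cryosections through the equator so that I don't miss the core. Plotting background-subtracted intensity in 20 µm depth bins should resolve the dip. I will call tissue acidic where pHLIP climbs beyond that dip and the control does not.

The pattern comes from one colorectal line, so I must find the boundaries afresh in dog cells. If the center is dim, I will vary incubation time and spheroid size to separate poor delivery from weak acidification.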